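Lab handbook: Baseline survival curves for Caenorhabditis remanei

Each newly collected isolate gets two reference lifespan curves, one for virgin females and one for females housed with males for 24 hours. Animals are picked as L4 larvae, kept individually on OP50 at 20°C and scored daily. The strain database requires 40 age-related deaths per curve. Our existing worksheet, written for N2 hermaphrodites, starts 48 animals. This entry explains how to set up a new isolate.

These females make no sperm of their own, so the N2 allowance may be far too small. In spermless C. elegans, vulval rupture can remove over half the virgins, while wall desiccation removes very few. Brief mating nearly eliminates rupture but costs about half through internal hatching. Findings differ between labs and may not carry over to C. remanei.

1. Assume provisionally that 40–45% will die of old age. Start 40 / 0.40 = 100 per curve, because 48 might yield only about 20 usable deaths.
2. Set up extra matings and confirm progeny, because failed matings are a separate loss.
3. Define rupture beforehand as intestine extruding through the vulva, and record every loss by day and cause. Similar totals can conceal different causes.
4. Follow a pilot until the last animal dies, then revise the numbers. Stopping early could miss late ruptures.
5. Label the curves as conditional on escaping rupture and hatching, and also file versions counting both as deaths. Each group may have lost a differently selected half, so censoring could bias the comparison.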